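Seeing a fly embryo fold inward after its flanking tissue has been pinned by laser, you might decide that folding needs no help from the flanks. Yet pins focused slightly too deep let go under tension, probably because they bond weakly, and movement resumes. Holding while undisturbed says little about holding under load.

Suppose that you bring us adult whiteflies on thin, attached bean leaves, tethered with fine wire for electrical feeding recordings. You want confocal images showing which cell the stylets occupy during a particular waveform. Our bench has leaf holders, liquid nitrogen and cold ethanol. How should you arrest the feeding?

This job also asks an attachment formed in quiet conditions to endure a sudden force, which may break it. The whitefly's foothold is the pin, and rushing coolant provides the tug. With aphids, a direct stream tends to unseat the insect and withdraw the stylets that mark the cell. We suspect that whiteflies behave similarly.

A laser anchor can be made stronger, whereas here you should reduce the load. Mount leaf and tether together, let the insect hang underneath, and pour nitrogen on the opposite face while recording. Even shielded aphids leave stylets in just one attempt out of two or three. Budget provisionally for at least three freezes per specimen, and first compare retention after pouring from each side to establish your whitefly rate.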